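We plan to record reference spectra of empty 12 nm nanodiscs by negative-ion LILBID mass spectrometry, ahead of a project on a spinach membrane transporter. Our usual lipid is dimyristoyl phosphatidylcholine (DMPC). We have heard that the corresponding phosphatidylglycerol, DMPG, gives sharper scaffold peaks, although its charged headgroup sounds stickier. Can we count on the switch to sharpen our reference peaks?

Yes. Each scaffold ion leaves its disc carrying a variable number of lipids, and each lipid adds its mass. The extra width at half maximum is therefore roughly a lipid count times the lipid mass, giving N = (lipid-bearing width − bare scaffold width) / lipid mass.

By this measure, PG leaves no more than PC with matching chains, despite its charge. Dioleoyl versions tie, while DMPG leaves about half as many as DMPC. Record your references in DMPG, and verify the transporter's activity and oligomeric state before adopting it for the protein.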